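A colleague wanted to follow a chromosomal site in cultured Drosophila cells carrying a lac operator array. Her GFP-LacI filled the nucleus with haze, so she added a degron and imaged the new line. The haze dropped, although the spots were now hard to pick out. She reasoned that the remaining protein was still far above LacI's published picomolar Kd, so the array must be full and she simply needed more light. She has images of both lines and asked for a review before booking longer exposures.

The degron stays attached while LacI sits on DNA. If bound protein is degraded, each loss empties a site, so Kd,app = (koff + kdeg)/kon, where the constants describe dissociation, degradation and association. Slow dissociation makes LacI especially vulnerable. At equal free concentration, a degron can cost an order of magnitude in spot brightness, far more than incomplete GFP maturation would explain. The published Kd offers no reassurance, since binding in cells can be much weaker.

Longer exposures also collect haze. When background shot noise dominates, a tenfold dimmer spot needs about a hundredfold more exposure.

She should remove the degron and express stable protein from a weak promoter. Next, she should place GFP at the C-terminus, away from the DNA-binding domain, and use symmetric operators. Nucleosome exclusion matters less. She can then measure binding as follows.

1. Image a range of expression levels at fixed settings, with unlabelled cells for autofluorescence, keeping the variants separate.
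2. Integrate each background-subtracted spot and a surrounding nuclear ring.
3. Find the plateau where spots stop brightening, and assign it N molecules, two per operator.
4. Calculate free concentration as C = N × (ring/plateau)/(ring area × depth of field × Avogadro's number), with the volume in litres.
5. Fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ), letting n vary. If every cell is saturated, report only an upper bound.
6. Use the lowest expression near saturation.

The plateau should scale with operator number, and concentrations should agree with tagged proteins of known abundance. An incompletely occupied plateau inflates the estimated Kd.

The expected size comes from one degron on LacI in yeast, and direct interference by the degron could contribute. She should therefore compare her own lines at matched haze. Turnover should cost little if the array really is saturated or dissociation is much faster than degradation.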